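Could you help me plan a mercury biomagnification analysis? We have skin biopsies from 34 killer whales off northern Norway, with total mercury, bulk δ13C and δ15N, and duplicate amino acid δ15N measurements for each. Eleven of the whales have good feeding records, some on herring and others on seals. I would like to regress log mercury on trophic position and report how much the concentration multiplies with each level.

Your slope depends on the trophic scale, so settle that first. The standard glutamic acid–phenylalanine equation puts killer whales about two levels too low and compresses their differences, because that gap widens less per step than assumed.

Drop peaks too small to replicate, then calculate TP = 1 + (Pro − Phe − 3.1)/4.5 from proline and phenylalanine δ15N. This gives plausible values in Norwegian killer whale skin, but results elsewhere are mixed, and it can misrank species. Test it on your eleven documented whales, expecting one plus the diet-weighted mean TP of their prey. If it misses badly, do not build a slope on it.

If it passes, regress log10 mercury on TP within this population and tissue only. Your multiplier is ten raised to the slope. Absolute TP is uncertain by about 1.5 levels, and the divisor directly scales your slope, so repeat with 5.5 as a sensitivity test.

Neither TP nor skin threonine reliably reveals occasional seal-eating. To explore that, cluster the multi-amino-acid profiles, label the clusters with your documented whales, and compare mercury between them.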